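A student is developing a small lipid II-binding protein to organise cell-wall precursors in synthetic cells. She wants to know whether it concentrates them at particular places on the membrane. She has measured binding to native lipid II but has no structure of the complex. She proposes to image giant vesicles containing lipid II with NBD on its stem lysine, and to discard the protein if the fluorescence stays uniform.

**1. Why might her rule discard a useful protein?**

The protein may engage the pentapeptide, where a dye could hinder binding or subsequent assembly. Fluorescence would then stay uniform although native lipid II would cluster. Only membrane data showing an uninvolved stem would justify her probe. A mobile lysine side chain would not suffice.

**2. What should she image instead?**

She should click NBD-alkyne onto lipid II bearing an azide at its tail's omega end, which leaves the headgroup untouched. She should include about 0.4 mol% in DOPC vesicles, excite at 488 nm and seek patches found only when protein is added.

**3. What would make her answer convincing?**

She needs confirmation without dye, such as atomic force microscopy of supported bilayers with and without 1 mol% native lipid II. Tail labelling has shown its advantage for only one ligand and could itself interfere. Before rejecting the protein, she should also test a second label site and compare binding to labelled and native lipid, bearing in mind that binding can survive when assembly does not.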